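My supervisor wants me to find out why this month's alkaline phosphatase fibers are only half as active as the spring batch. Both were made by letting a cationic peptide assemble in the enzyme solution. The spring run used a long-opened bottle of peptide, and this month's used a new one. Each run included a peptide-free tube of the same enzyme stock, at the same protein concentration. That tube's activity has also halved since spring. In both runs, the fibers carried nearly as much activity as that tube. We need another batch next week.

Replace the enzyme stock, after a quick check of the assay, and keep the recipe. That is the advice I will give.

The change of bottle could have mattered. Fresh powder may supply more unassembled peptide than old powder, and where those molecules inhibit an enzyme, the remedy is to form the fibers separately and wash them before loading. But that would pull the fibers down relative to their own control. Ours still recover nearly everything, and the whole decline appears in a tube that never contained peptide. The fault lies with the stock or the measurement.

Tomorrow I will make up new substrate and buffer, verify the pH and temperature, and assay our stock beside an unopened vial of phosphatase. If only our stock is weak, I will retire it. If it returns to its spring rate, I will blame the old assay conditions and remeasure the fibers. Then I will grow next week's batch around the enzyme as before, dosing by activity units and recording pellet activity as a fraction of that day's control.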